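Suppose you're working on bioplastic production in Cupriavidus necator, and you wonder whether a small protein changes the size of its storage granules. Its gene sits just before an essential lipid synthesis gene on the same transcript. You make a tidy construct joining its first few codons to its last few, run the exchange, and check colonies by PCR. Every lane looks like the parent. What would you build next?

Swap the gene for a resistance cassette whose own promoter points toward the lipid gene. Leave out terminators, keep that neighbor's ribosome-binding site and start codon, counterselect on the antibiotic, and don't remove the cassette afterward.

Why? Staying in frame protects translational coupling, but you may still have deleted a promoter or destabilized the RNA. Cells short of an essential enzyme never reach your gel. The cassette may restore the supply. That explanation is untested and borrowed from one Pseudomonas locus, so measure the downstream RNA against the parent's.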